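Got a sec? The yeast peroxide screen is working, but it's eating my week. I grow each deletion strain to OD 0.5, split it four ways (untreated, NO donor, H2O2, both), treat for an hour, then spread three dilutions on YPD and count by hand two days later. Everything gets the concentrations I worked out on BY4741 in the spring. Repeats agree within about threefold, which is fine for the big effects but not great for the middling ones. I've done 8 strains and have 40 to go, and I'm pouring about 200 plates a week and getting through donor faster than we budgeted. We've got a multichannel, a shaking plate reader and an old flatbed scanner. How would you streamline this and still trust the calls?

I'd move the treatments into 96-well plates and replace spreading with multichannel spotting. Treating 100 to 200 µL per well should cut donor use sharply, and eight strains plus BY4741 fit on one plate with all four conditions in duplicate.

After the hour, stop the peroxide with catalase, make fivefold dilutions and spot 5 to 10 µL onto well-dried YPD. One plate holds four conditions at six dilutions, so you use one where you used twelve. Scan while colonies are still small and count in Fiji, pooling spots to reach about 100 colonies per condition where possible.

Your threefold scatter may partly reflect cell density and timing, since peroxide killing is sensitive to both. Equalize ODs just before treatment, dilute peroxide fresh, and start and stop columns in the same order. Score the log ratio of combination to peroxide survival, correct for donor alone, and compare with that day's BY4741.

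First rerun the wild type and two finished strains, because doses can shift in small wells. Then screen everything twice and give hits and borderline strains three further independent cultures. Strains that peroxide nearly wipes out or barely touches need their own short dose series before you call them. If the donor stops boosting killing in a strain, also try a quarter and a tenth of the donor dose. NO can protect against peroxide too, which can hide the remaining sensitization once its main target is deleted. That applies to catalase-deficient E. coli and may not hold in yeast, but checking takes only a few wells.

Regrowth in the reader is a faster first pass if counting still limits you, but it confuses death with delayed recovery, so confirm those hits by plating.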